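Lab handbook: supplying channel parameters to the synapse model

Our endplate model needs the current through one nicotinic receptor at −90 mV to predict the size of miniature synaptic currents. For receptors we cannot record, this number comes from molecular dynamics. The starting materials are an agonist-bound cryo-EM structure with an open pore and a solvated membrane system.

Usually the backbone is restrained to deposited coordinates, but this can lock extracellular side entrances narrow, making inward currents severalfold too small.

1. Simulate about 1 µs without voltage or backbone restraints, keeping agonist bound, because the entrances relax slowly.
2. Before seeing currents, select at least two late, hydrated, open snapshots, because conductance varies between frames.
3. Apply voltage with each backbone restrained to its own snapshot, which prevents distortion.
4. Compare both polarities with a deposited-structure control, since this remedy is little tested and outward current may overshoot.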